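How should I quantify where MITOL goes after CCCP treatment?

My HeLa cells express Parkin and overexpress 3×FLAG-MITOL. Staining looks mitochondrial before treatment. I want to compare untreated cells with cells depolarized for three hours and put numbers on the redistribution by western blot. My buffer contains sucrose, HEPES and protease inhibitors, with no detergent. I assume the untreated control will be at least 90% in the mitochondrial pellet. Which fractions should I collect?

Your buffer contains nothing to stop p97/VCP. That ATPase extracts MITOL from damaged mitochondria in cells and may carry on working in a lysate. Tagged MITOL can give a strong cytosolic band even from unstressed HeLa cells, despite its four membrane anchors, so your 90% assumption is unsafe. Expect signal on both sides, in no dependable ratio.

The first thing to do is include NMS-873, a p97 inhibitor, at the moment of lysis. Try 10 µM. Don't preincubate the dishes with it, or you will suppress the very movement you are studying. For both the untreated and CCCP conditions, also lyse matching cells with solvent only. Keep everything on ice and don't pause.

Next, spin out the nuclei and set aside an input aliquot. A 3,000 × g spin brings down the heavy, mitochondria-rich material. Taking its supernatant to 100,000 × g gives a light, peroxisome-rich pellet and a soluble fraction.

Load the same number of cells' worth in every lane, including the input, and probe for FLAG, TOM20, PMP70 and LDH. The heavy pellet will carry peroxisomes too, while the light one should be almost devoid of mitochondria.

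After confirming that the fractions add back up to the input, work out two numbers:

Released share = soluble / (heavy + light + soluble)

Peroxisome-rich share = light / (heavy + light)

Use the second to follow redistribution after CCCP, remembering that it omits soluble protein and compares enriched fractions. Use the first to compare inhibitor with solvent. A drop suggests that MITOL was coming loose in the tube. With no drop, titrate the drug and check whether release builds with standing time. The drug's value apart from this spin scheme hasn't been demonstrated, and neither has the p97 explanation.

Finally, image both conditions, preferably with endogenously tagged MITOL. Good marker separation cannot rule out detachment, and soluble signal can also be real, as when loss of TOM70 impairs import.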